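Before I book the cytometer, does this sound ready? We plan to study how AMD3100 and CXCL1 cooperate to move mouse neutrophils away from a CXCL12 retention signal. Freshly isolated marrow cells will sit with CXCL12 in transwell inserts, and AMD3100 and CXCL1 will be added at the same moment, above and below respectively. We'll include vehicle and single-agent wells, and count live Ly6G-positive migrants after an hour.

Marrow contains many other cell types, but your Ly6G gate takes care of that. The simultaneous addition did catch my eye, since agents that are benign singly sometimes prove harmful as a pair. In living mice, AMD3100 at 5 mg/kg injected with intravenous CXCL1 at 40 µg/kg can be quickly fatal, by an unknown mechanism. Labs' experiences are mixed, so people dosing animals should pilot the tolerated schedule, with CXCL1 following 20 minutes after AMD3100, and look for a 10- to 14-fold rise.

That delay exists to keep an injected animal alive. Your compounds meet only in a plate, after the cells have left the mouse, so no animal is exposed. Book the cytometer, add both agents together as planned, and compare migration with your single-agent wells.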